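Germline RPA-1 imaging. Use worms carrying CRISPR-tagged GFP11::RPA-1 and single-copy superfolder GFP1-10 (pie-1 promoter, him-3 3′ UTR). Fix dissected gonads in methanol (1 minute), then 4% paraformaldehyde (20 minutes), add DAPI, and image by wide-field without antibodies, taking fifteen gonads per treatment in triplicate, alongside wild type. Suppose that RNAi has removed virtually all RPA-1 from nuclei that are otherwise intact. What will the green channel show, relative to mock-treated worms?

Split GFP was developed on soluble proteins in bacteria and extracts, and it relies on the fragments meeting and on each being dark alone. I wonder first whether GFP1-10, left without a partner in the germline, could glow and pass for residual RPA-1. It lacks the strand that completes the barrel and supplies a glutamate important for chromophore maturation. That limitation belongs to the protein, so it carries over to worms. To hide the knockdown, the free fragment would have to approach the brightness of the complemented protein, and a single-copy transgene should fall far short of that.

The method also assumes a fairly dark specimen, whereas fixed tissue autofluoresces and wide-field imaging collects haze. However, dissection separates the gonad from most gut granules, and the wild type shows me what background remains. Methanol can dim GFP, but one minute followed by paraformaldehyde should leave usable signal, and both treatments receive the same handling.

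I therefore expect the nuclear green signal, both diffuse and in foci, to fall to about the wild-type background, while mock-treated germ nuclei remain clearly green. DAPI will show that the nuclei are still present, and leftover GFP1-10 should add essentially nothing.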